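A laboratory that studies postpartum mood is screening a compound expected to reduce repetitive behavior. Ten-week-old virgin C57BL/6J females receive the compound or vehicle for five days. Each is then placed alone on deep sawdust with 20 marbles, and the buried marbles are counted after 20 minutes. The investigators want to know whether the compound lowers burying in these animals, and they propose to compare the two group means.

The proposed comparison is appropriate. A decrease becomes hard to detect when lactating dams are tested with their pups, because they bury only about one marble in 20 and the litter must be removed to leave room for a drug effect. These females are virgins tested alone, and such mice often bury around half the marbles. Subtract the treated mean from the vehicle mean, report the difference with its confidence interval, and check for sedation as usual. The conclusion applies to virgin females, since nursing dams may respond differently to the same dose.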